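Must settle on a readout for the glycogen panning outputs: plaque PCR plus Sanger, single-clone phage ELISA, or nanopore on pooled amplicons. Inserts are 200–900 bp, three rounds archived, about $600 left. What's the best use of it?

I'd spend about half on nanopore sequencing of the pooled amplicons and keep the rest to test the hits. It reads your inserts end to end and shows which clones rise across rounds, whereas the same money in Sanger buys only a few dozen plaques.

1. Amplify all three rounds, plus the starting library if you have it, with vector primers about 100 bp outside the insert. Use plenty of template, a proofreading polymerase and roughly 20 cycles to limit bias toward short products.
2. Clean up gently enough to retain the smallest inserts, and submit each round separately. Get a quote for at least 5,000 to 10,000 raw reads per sample, since a consensus-only service won't give you counts.
3. Group reads by gene and fragment boundaries, then rank by enrichment. Judge reading frame from each group's consensus, because individual reads contain indel errors.
4. Recover the best five or so by plaque PCR, or reclone them if rare, and confirm by Sanger.
5. Run a titer-matched ELISA on glycogen and blocker-only wells, including empty phage and competition with soluble glycogen. This separates binders from fast growers.

Before ordering, run the pooled PCRs on a gel. If round three has collapsed to one or two bands, Sanger on 16 to 24 plaques is probably enough. If it's still a smear, consider three to five more rounds, which cost little, and sequence rounds three, five and the last instead. T7 panning on glycan-coated wells may enrich only 10- to 15-fold per round, so after three, the rarest binders can be missed even in 10,000 reads. ELISA first makes sense only if you already have the reagents and the round-three pool clearly binds.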